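Milling a drug with cyclodextrin is meant to produce a readily dissolving complex. Thermal, diffraction and infrared tests may all suggest success even when much of a fragile drug has been lost, probably to heat and shear. None measures intact drug, so together they still miss the loss.

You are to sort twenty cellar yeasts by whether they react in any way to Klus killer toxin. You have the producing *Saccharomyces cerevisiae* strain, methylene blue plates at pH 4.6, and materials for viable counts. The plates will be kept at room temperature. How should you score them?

The obvious scores all hinge on one outcome, so whatever lies outside it will escape every one.

| Powder | Lawn |
|---|---|
| Three physical tests | Clearing, staining, counts |
| Drug content unmeasured | Cell shape unmeasured |
| Success overstated | Indifference overstated |
| Assay intact drug | Examine living cells |

Unlike the drug loss, the missed event here takes time to appear. A *Kodamaea ohmeri* strain forms a late, white, raised halo rich in elongated cells without clearing, staining or significant death. Your isolates might too.

Score killing on day five, then continue every two days for a provisional two weeks. Compare elongation beside the producer, beside its toxin-cured derivative and in distant lawn. Record "no response detected" only when inhibition, death and shape change are all absent with working controls.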